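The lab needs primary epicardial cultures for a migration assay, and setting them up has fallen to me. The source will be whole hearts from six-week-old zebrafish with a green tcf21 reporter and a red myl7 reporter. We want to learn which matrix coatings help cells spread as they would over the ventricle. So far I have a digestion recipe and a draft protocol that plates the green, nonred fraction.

My first concern is where the plated cells will come from. In four-day larvae, myl7:mCherry-CAAX gives a low signal in some ventricular epicardium. If our juveniles behave similarly, the draft would remove cells I need, and I could end up choosing coatings for a culture rich in outflow tract cells. Staining for a general epicardial marker would look fine either way. I cannot assume the larval pattern holds at six weeks, so microscopy comes first.

I will scan intact juvenile hearts with the red detector set for weak signal, and score surface green cells on the ventricle and outflow tract in separate optical planes. At the cytometer, I will set boundaries from nonfluorescent and one-color fish, display red across every live green singlet, and compare the double-positive fraction with my counts.

If those cells belong to the epicardium, I will plate them as well, checking an aliquot for sarcomeric transcripts against sorted muscle. Otherwise the draft gate can stay. Either gate admits outflow tract cells, so I will also trim that region off before digestion.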